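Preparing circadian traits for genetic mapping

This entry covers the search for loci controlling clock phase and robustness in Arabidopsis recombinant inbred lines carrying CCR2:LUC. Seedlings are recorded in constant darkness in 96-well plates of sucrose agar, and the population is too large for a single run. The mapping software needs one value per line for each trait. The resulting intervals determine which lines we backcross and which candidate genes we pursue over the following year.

Most people would load the whole population at once, keep plates under light/dark cycles until a reader is free, and map the averages of successful fits. However, each of the first few cycles in wells can delay phase by approximately an hour while progressively damping rhythms and increasing failures. Queue position then enters the trait values, obscuring real loci or suggesting false ones if it happens to track genotype.

1. Sow separately for each run so that no loaded plate waits. Equal time in wells keeps the schedule from masquerading as inheritance.
2. Keep seedlings on growth plates throughout entrainment. Load them at about six days old, in the last hours of light, and record from that dusk. Even a uniform wait can cost data, perhaps a quarter of fits after three cycles.
3. If a treatment makes waiting unavoidable, first test solvent-treated parents after zero to three cycles, at equal recording age. Use the shortest practical interval and increase seedling numbers to cover failures. Pilot any move to constant light, sucrose-free medium or larger vessels too, since support comes from one laboratory and chiefly one reporter.
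4. Analyze one fixed window of at least three cycles by FFT nonlinear least squares, so that lines are comparable. Use the second circadian peak for phase and the standard deviation of period for precision.
5. Export robustness as (sum of fitted relative amplitude errors + number of failed fits) / total seedlings, alongside percent failures. High scores denote weak rhythms. Excluding failures would make weak lines resemble strong ones and shrink the variation being mapped.
6. Before mapping, inspect each trait and trace damping against logged days in wells, particularly in parental controls. Record delayed lines afresh before choosing crosses. Subtracting an hour per day is unsafe because the delay can level off, and no subtraction restores a lost rhythm.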